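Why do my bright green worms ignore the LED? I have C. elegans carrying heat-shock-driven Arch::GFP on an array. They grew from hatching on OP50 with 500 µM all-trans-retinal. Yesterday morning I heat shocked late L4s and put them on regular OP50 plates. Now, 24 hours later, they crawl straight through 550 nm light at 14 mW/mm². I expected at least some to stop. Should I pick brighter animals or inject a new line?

**Best answer:** Put those same worms back on retinal for at least 3 hours, in the dark, and retest. Arch that is already present loads in about that time. If they now stop, you were missing the cofactor.

Your feeding ended before the protein arrived. Unbound retinal seems to fall too low within roughly 6 hours, and Arch needs roughly 12 after heat shock to reach full effect. That schedule gives essentially no paralysis. Brighter animals will not help, since the GFP signal does not depend on retinal, and your light should already be sufficient.

Next time, follow the 30 minutes at 37°C with dark recovery at 20°C on your 500 µM retinal plates, and test at 12–24 hours. If you need regular plates, switch at 24 hours. Once loaded, Arch works for at least another day.

The depletion time is inferred from limited behavioral data, so include one group that always gets retinal and one that never does. Your old schedule should behave like the second.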